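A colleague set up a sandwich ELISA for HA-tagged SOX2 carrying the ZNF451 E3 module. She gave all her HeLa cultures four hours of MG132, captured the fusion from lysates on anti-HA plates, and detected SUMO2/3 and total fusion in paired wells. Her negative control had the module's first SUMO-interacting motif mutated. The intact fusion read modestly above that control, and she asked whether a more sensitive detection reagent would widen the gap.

Before changing reagents, she should repeat the assay with the MG132 left out. Blocking the proteasome strands SUMO2/3 on many cellular proteins, which probably starves the fused module. The treatment intended to preserve her signal may therefore have weakened it before anything reached the plate.

Her baseline may also be too high. A module with one damaged motif can still work inside cells, so her negative control needs both motifs mutated.

For the repeat, she should lyse cold with 20 mM N-ethylmaleimide, subtract blanks, and divide each SUMO2/3 reading by its total fusion reading. Dividing again by the same ratio for noncleavable SOX2-SUMO2 gives a rough modified fraction, which runs high if molecules carry several SUMOs. Four hours with 5 µM ML792 should erase authentic conjugate signal.

Support for dropping MG132 is limited, and laboratories disagree, so she should keep one treated culture for comparison. If her fusion really is degraded after modification, the inhibitor could help, but she should see that gain before using it routinely.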